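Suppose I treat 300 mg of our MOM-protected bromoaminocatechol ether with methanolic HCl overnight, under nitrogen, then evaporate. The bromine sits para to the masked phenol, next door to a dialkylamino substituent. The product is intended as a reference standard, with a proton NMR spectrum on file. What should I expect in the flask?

I'm assuming that a routine additive has just one effect on a delicate product. When it has two, some product becomes a convincing relative. Extra iron in oxygenase assays can replace an endoperoxide with an isomer of equal mass, probably by breaking its oxygen–oxygen bond. My additive is acid, my delicate part is the activated ring, and my standard would contain less bromide than labelled.

I should expect the phenol, possibly contaminated with both debrominated arene and aryl chloride in amounts I can't predict. Reversible bromination is the likely explanation. I'll use HBr instead, slowly adding 4 equivalents of acetyl bromide in dry methanol at −60 °C. Thirty minutes cold, about 12 hours at room temperature and evaporation give the hydrobromide. Because the chloride's NMR splitting matches the bromide's, I'll check purity by LC-MS.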